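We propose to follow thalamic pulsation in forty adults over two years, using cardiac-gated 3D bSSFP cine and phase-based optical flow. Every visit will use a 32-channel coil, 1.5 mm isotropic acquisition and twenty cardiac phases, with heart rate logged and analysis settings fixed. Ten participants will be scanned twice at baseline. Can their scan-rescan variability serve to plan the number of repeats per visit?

Reviewer's comment: Motion here is inferred from changing brightness, so I checked whether the repeats could agree while sharing a bias. When a voxel straddles unlike materials, its fluctuations may be mistaken for travel. That is the suspected reason why brain cine coarser than about 1.8 mm can give inflated displacements, which repetition would not remove.

That problem requires coarse acquisition, however, and this proposal uses 1.5 mm throughout. Estimates are consistent from 1.2 to 1.8 mm, and no visit differs from another in resolution, so no additional resolution series is needed. Calculate the within-person standard deviation from the ten pairs, choose the smallest change in apparent displacement worth detecting, and set the number of repeats by an ordinary power calculation.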